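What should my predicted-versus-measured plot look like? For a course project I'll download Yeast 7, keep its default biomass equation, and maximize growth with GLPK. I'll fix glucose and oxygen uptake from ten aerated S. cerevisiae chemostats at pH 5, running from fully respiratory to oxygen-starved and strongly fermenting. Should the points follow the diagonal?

Best answer: Part of your range denies the model its most efficient way of making a living. Under that pressure, optimization seeks out every alternative in the reaction list, so a mistaken entry that was harmless elsewhere can start adding growth.

For you, the pressure is low oxygen, and Yeast 7's mistaken entry is a mitochondrial aspartate transport reaction. It permits a loop that probably yields energy without respiration. Expect respiratory points near the diagonal and predictions that are too high at large glucose-to-oxygen ratios, which you could easily blame on bad measurements.

Fixing both uptakes won't prevent this. Also apply `model.reactions.get_by_id("r_1117").bounds = (0, 0)` for all ten chemostats. The stray points should move toward the line, with little change in the others. If they remain high, run parsimonious FBA on the worst and follow any outsized internal fluxes to unsupported reactions before you touch ATP maintenance.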